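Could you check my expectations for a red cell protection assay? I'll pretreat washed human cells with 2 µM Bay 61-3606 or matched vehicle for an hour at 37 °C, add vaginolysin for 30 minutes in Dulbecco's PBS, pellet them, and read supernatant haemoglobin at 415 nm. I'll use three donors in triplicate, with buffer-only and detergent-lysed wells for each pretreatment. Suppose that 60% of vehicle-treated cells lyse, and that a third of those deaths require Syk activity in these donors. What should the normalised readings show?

I picture a red cell spending its first hour at 37 °C while the inhibitor crosses its membrane and reaches Syk. Even without glucose, it should keep enough ATP over this period for kinase signalling. Vaginolysin then binds CD59 and forms pores, with the inhibitor still present, since no wash is described. Cells overwhelmed by pores lyse regardless, while those whose death needs Syk are spared and take their haemoglobin into the pellet.

Could the drug protect the cell in some other way, or just hide its haemoglobin? Nonspecific membrane stabilisation generally needs considerably more than 2 µM, and I see no particular reason for this compound to block pore assembly. The solvent is matched. Any absorbance from the drug should be a few hundredths of a unit at most, and separate buffer and detergent wells for each pretreatment correct for both background and altered signal. None of this is likely to rival a change of 20 percentage points.

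I also wonder whether a spared cell stays intact until it is measured. It may still carry toxin and could leak during a long wait. With prompt pelleting and removal of the supernatant, though, a few minutes of handling should add little, and the reading will reflect the 30-minute endpoint.

After subtracting each buffer value and dividing by the corresponding detergent-minus-buffer value, I expect about 60% haemolysis with vehicle and about 40% with Bay 61-3606, assuming near-complete Syk inhibition. If you then set vehicle to 100%, the inhibitor should read about 67%. That is a fall of 20 percentage points, or one third, with the remaining lysis being independent of Syk.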